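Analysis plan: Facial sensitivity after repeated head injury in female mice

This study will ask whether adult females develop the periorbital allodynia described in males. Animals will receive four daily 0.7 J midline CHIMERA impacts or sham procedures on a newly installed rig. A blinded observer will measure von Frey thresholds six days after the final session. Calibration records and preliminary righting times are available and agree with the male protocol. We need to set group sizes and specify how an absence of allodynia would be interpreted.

Impact location will be verified before any result is interpreted. In males, bregma impacts can lower thresholds while impacts about 5 mm forward leave them near sham, despite similar righting delays. A misplaced piston could therefore make females appear resistant. Support for this pattern is slim and may not extend to females, so we will test it.

A pilot will randomize females to sham, bregma or 5 mm anterior groups, with both sites struck at 0.7 J. Heads will be positioned by external landmarks, and piston ink marks will be photographed. Males given bregma impacts, with their own shams, will provide the positive control.

We will fit threshold = sham mean + site effect, using one value per mouse. The bregma minus anterior contrast will be reported directly with its 95% confidence interval. Main study numbers will use the female variance and a conservative effect for the selected site.

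Day-five grimace scores and day-seven trigeminal Egr1 will be supporting outcomes. Unchanged female thresholds will be interpreted only if placement is confirmed and the positive control responds, and only for the site and day tested.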